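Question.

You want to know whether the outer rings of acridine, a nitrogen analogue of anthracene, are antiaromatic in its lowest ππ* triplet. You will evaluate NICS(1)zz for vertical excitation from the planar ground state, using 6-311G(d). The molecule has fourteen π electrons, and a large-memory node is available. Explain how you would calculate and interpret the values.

Model answer. Distortion of the excited molecule is the obvious worry, but vertical excitation fixes the geometry.

What matters more is that a possibly small signal will be judged through one model. Checks that retain the model inherit its errors, so a marginal call can seem settled. Likewise, decisive statistical support for slight gene flow between two species can vanish when the analysis includes more species.

Here the model is the electronic-structure method, and the marginal call is an outer ring's label. In small acenes, UB3LYP-GIAO exaggerates T1 antiaromaticity by about 10–30 ppm relative to full π-space CASSCF, even when ⟨S²⟩ is near 2. The cause is unknown, so for acridine this is only a suspicion, but a nonaromatic ring could be called antiaromatic.

I would use state-optimised CASSCF-GIAO with fourteen π electrons in fourteen orbitals, identifying the state by symmetry and configurations. Only clearly positive orbital contributions would count as antiaromatic, and values within a few ppm of zero as nonaromatic. A UB3LYP run alongside should show whether the bias carries over. Were CASSCF unaffordable, I would compare UB3LYP with UHF, which tends to err oppositely in acenes, and accept only shared labels.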